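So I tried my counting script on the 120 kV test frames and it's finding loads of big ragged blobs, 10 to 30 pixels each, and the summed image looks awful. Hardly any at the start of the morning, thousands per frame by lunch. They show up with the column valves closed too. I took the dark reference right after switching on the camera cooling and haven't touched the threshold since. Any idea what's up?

Your dark reference is almost certainly stale. You took it while the sensor was still warm, and the pixel offsets shifted as it cooled. Patches of residual background now cross your threshold, and the script joins them into blobs. Seeing them with the valves closed rules out the beam, and there are far too many for cosmic rays.

Wait until the temperature has been steady for at least half an hour, then average a few hundred new darks at the same frame time and readout settings. Subtract that from a separate dark run, check that the residuals centre on zero, and reset the threshold to about five times each pixel's noise. Closed-valve frames should then be almost empty. Convert to floating point before subtracting, since unsigned integers wrap small negative values into huge positive ones.

If blobs survive, look at where they fall. Fixed spots are hot pixels to mask, while flickering bands call for subtracting each row's median. If they creep back over time, check that the cooling is holding, and refresh the darks hourly.

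You can probably rescue this morning's data if the raw frames are sparse. Use the per-pixel median of each block of a few hundred frames as its own dark, then recount. Redo any gain reference that used the old dark, too.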